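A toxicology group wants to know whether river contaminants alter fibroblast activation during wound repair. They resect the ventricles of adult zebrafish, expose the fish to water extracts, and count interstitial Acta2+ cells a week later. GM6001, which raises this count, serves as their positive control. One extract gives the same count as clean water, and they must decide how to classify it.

Question 1: Does the unchanged count show unchanged activation?

Answer: No. After zebrafish resection, fibroblasts switch on postnb and fn1a/b with no detectable acta2 increase, so the count misses their response.

Question 2: Does the positive control validate the assay?

Answer: No. The Acta2+ cells that GM6001 adds lack a col1a2 fibroblast reporter and should not even be termed "myofibroblast-like".

Question 3: How should the extract be assessed?

Answer: Identify fibroblasts with a reporter, exclude fli1a+ endothelium, and compare their abundance and postnb and fn1a/b expression with clean-water controls. Check Acta2 overlap afresh, because contaminants may act differently.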